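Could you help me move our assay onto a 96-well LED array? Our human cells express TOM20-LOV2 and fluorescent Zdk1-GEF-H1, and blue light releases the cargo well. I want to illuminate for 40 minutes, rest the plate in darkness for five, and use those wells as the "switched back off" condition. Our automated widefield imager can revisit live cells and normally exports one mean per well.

Those wells may still be switched on. Plain TOM20-LOV2 tends to aggregate, which hinders recapture however quickly LOV2 reverts.

1. Pilot your exposure, since evidence across setups is thin. Unless recapture is complete, separate TOM20 from LOV2 with moxBFP flanked by coiled-coil linkers.
2. Track at least double the cells needed, as roughly half may still fail.
3. Extend darkness beyond half an hour.
4. Replace well means, which hide failures, with each cell's bleach-corrected cytosolic fall divided by its rise.
5. Count cells as off only when that ratio approaches 1 and mitochondria regain cargo. Report exclusions.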